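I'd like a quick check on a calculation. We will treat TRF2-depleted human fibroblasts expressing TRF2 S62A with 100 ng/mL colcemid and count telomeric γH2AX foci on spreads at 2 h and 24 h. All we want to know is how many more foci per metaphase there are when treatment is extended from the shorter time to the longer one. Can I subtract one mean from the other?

Fixed spreads do not reveal when their foci formed. That matters when a 2 h count is used to infer interphase damage, because Ser62 mutants in these fibroblasts have early metaphase foci despite being protective in interphase.

You are asking only for the net change between two treatment times, and that is the same wherever the early foci came from. You need no interphase measurement for it. In each replicate, subtract the mean foci per metaphase at 2 h from the mean at 24 h, and present the difference with both means.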